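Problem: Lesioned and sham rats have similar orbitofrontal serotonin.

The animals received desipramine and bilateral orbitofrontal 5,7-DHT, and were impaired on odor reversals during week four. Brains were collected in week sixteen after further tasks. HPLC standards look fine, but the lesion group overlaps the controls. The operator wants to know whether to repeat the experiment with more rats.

Verify the procedure in a fresh cohort, with identical infusions and its own shams, collected at week four. Use 16 × (SD/expected early deficit)² + 1 rats per group for 80% power at two-sided alpha 0.05.

Near-sham values are expected at week sixteen. Orbitofrontal serotonin can climb from about a fifth of sham at three weeks to normal by three months, while medial prefrontal recovery stays incomplete. Enlarging the late groups cannot expose a deficit that has gone. Retain your behavioral animals, noting that the new cohort cannot confirm their individual lesions.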